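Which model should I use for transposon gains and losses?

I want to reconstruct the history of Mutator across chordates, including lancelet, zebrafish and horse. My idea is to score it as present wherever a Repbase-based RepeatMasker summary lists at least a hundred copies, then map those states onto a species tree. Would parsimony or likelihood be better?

Either could reconstruct a false history from that matrix. Repbase's supposedly autonomous zebrafish Mutators don't match Mutator transposases, and the horse and lancelet sequences also lack a detectable one. Thousands of labelled hits therefore needn't establish presence.

First search each family's consensus, translated in six frames, against independent, trusted transposases from Mutator and other superfamilies. Score presence where a family's catalytic domain best matches Mutator, and list unsupported hits separately as unconfirmed. For species with no supported family, report "none confirmed" and code the state as unknown before fitting either model.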